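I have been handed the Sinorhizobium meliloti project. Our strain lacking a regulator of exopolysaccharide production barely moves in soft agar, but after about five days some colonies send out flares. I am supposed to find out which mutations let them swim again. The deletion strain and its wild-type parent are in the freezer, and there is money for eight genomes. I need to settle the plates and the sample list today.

I should put wild type through the same selection and spend two of the genomes on isolates from its edges. My first thought was to sequence as many flares as possible and take the gene hit most often. But the edge rewards any faster spreader, and a few days can select mutations even in cells that already swim. A flare may carry both a general adaptation and a suppressor. If adaptations fall in one gene while suppressors scatter over a pathway, counting hits picks the wrong gene. Wild type from the freezer cannot expose that.

First, I will start independent colonies of both strains with the same medium, temperature, lighting and duration. I will pick and purify all edges identically, however ordinary the wild type looks.

Second, I will sequence both unselected parents, four independent flares and two independent wild-type edge isolates.

Third, I will subtract each parent's variants from its descendants, remembering to look for large deletions. I will compare backgrounds by gene, since the substitutions may differ. A gene hit in both is a probable adaptation to the plate, even if every flare has it.

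Fourth, I will group the remaining changes by operon and pathway before calling any a passenger. If our deletion overactivates a response, different lesions in its activators are what I should expect.

Fifth, if a recurrent gene stays ambiguous, I will sequence it alone in more selected wild types. A gene hit in a fraction f of such lineages escapes n controls with probability (1 − f)^n, which is one quarter for two controls at f = 0.5.

Finally, I will check whether the flares reverse the underlying defect. I will rebuild the candidate and the shared mutation separately and together in the unselected mutant, put the shared one into wild type, and score spreading before new flares arise. The evidence behind this approach is thin, and shared mutations may contribute to rescue, so until then I have only candidates.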